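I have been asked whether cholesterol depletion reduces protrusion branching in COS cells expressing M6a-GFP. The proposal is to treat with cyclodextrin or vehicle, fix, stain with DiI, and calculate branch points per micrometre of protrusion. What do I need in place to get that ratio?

Both terms require complete outlines. DiI leaves parts of fixed M6a tubules unlabelled, so I could lose branches and length alike. I will trace GFP instead, adding a non-tubulating GFP membrane control with matching expression and surface delivery under both treatments.

Fixative can also erase or shorten protrusions, so I will follow about 5–10 cells per group from live imaging through fixation. Any group's drop in counts or lengths beyond tracing noise and normal motion sends every group to live imaging. Either way, my branching ratio will come from the tag.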